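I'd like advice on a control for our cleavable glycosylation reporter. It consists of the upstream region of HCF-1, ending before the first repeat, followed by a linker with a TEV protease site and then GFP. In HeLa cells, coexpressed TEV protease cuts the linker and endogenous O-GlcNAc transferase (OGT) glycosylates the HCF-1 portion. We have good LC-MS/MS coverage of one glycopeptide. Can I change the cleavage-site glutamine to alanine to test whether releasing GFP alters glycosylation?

Yes, that substitution is a suitable control. Cleavage-site mutants can mislead when a single enzyme both cuts and modifies the substrate, because it may remain bound to the site it cannot cut and neglect nearby targets. That is the concern with OGT at an HCF-1 repeat, where a docking mutant and a deletion are needed. Your reporter contains no repeat, and TEV protease does the cutting. Mutating its site gives OGT no such place to become trapped.

Go ahead and express the original and mutant reporters at similar levels, each with the protease. Confirm by immunoblot that the original is processed and the mutant stays intact. Purify them through the HCF-1 portion so that you recover the released fragment, and analyze cut and uncut bands separately.

For your peptide, calculate each glycoform's share of the summed signal, counting the unmodified form in the total. Compare these distributions across independent transfections. A reproducible shift supports an effect of releasing GFP, while matching distributions indicate little effect at your level of precision.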